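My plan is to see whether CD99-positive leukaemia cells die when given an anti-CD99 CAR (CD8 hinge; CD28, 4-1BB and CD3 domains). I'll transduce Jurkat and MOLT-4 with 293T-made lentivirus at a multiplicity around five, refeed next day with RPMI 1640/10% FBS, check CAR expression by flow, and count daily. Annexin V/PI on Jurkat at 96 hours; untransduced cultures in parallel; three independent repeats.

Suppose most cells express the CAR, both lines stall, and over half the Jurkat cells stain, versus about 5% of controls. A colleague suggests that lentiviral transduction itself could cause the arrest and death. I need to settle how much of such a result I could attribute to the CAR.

Let's start with what an untransduced comparison assumes. Lentiviral delivery was worked out largely on robust cell lines receiving fairly inert genes. It relies on the cells tolerating entry and integration, and on the supernatant being harmless. Do our cells qualify? Jurkat and MOLT-4 are routinely transduced at this multiplicity and keep growing, and we replace the medium the next day.

For our colleague to be right, delivery alone must take Jurkat from about 5% staining to over 50% at four days, and stall both lines. A harsh preparation or excess polybrene can hurt, but we would ordinarily expect a modest, early setback followed by recovery. Our daily counts will show that pattern if it occurs. Untransduced cells don't formally exclude vector toxicity, but it is unlikely to explain an effect this large.

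Next, the usual CAR assay assumes that effector and target are separate cells. Here they are the same T-lineage cells, carrying both receptor and antigen. The CAR can cluster CD99, which can itself trigger death in these cells, and it can also signal through its own tail, causing activation-induced death. A receptor with CD28, 4-1BB and CD3 domains may even signal without antigen. That possibility matters for claiming CD99 specificity, but all these routes are still effects of the CAR.

So we can reasonably attribute most of the arrest, and most of the roughly 45 or more percentage points of excess Jurkat staining, to the CAR. For MOLT-4 we have shown only stalled growth. A matched GFP vector would put a number on the delivery contribution, which we expect to be small. To go further and say that death requires CD99 recognition, we would need an irrelevant-binder CAR with the same signalling domains, or CD99-knockout cells.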